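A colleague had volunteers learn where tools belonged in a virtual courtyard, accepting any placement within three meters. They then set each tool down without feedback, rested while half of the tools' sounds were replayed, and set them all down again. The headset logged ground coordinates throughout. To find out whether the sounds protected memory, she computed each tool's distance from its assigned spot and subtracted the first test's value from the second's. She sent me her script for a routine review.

The subtraction can hide the protection she is looking for. A three-meter allowance lets people learn a spot of their own, and that spot is presumably what a sound brings back. Suppose a tool starts two meters north of its target and then moves one meter east. Her script records only 0.24 meters of forgetting. Using baseline error as a covariate also discards direction.

I recommend measuring drift between the two placements, sqrt((x2 − x1)² + (y2 − y1)²). She should first remove likely guesses, meaning baseline errors over two standard deviations above the volunteer's mean, and match cued and uncued tools on baseline error. With conditions pooled, mean drift should fall below mean final error for most volunteers. If it does not, error remains the safer outcome.

She can then test each volunteer's uncued minus cued drift against zero across the group, checking wild guesses with a Gaussian-plus-uniform mixture. Final error belongs beside drift in the report, because a steady memory may be wrong and drift's extra sensitivity is not firmly established.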